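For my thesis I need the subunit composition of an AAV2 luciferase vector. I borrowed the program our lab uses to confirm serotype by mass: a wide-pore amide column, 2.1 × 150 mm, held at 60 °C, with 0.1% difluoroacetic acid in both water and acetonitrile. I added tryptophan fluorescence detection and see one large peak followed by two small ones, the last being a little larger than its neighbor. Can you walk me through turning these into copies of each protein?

The borrowed program is fine for identifying a serotype, but counting subunits by fluorescence calls for a column near 25 °C. Your last peak should be VP2, and you should not believe its apparent excess until you have rerun the sample cool.

A mass spectrometer can tell two proteins apart when they elute together, whereas a fluorescence detector simply adds their light. In amide-HILIC, warming loosens retention and crowds VP1 into VP2. By 60 °C, their apparent ratio may be cut roughly in half, enough to put VP2 in the lead even though three peaks appear in every injection.

Begin by letting the column settle at 25 °C. Load in 85% acetonitrile and program a shallow decline from 64.5% to 58.5% across 21 minutes at 0.1 mL/min. Expect longer retention. Integrate VP3, then VP1, then VP2, and keep any minor peak just after VP3 out of the VP1 area, as it likely holds modified VP3.

Next, run that vial at 45 and 60 °C too. Pick your final temperature by VP1/VP2 resolution, checking total area for recovery and a following blank for carryover. Area moving from VP1 to VP2 with little change in their sum points to overlap. This check belongs in your thesis, because 25 °C has not been established across columns or serotypes.

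Then calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), using each protein's area A and number of tryptophans W. The weighting takes about 20% off VP1:VP2 and will not rescue your hot trace.

Finally, deconvolute the intact mass spectra, add the extracted ion areas for all proteoforms of each protein, and scale the totals to 60. Use this as supporting evidence, since MS ratios can also shift with temperature and neither readout is absolute. Should you end up with neither good separation nor usable MS, tabulate VP1 and VP2 together.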